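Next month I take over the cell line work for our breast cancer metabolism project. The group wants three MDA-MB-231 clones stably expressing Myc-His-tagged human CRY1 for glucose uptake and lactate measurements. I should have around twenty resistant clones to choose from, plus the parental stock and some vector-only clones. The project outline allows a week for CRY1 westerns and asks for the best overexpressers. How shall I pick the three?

What the metabolic assays need is CRY1 that represses its targets. I can't equate that with a bigger western signal, because these cells can show repression and a more than tenfold rise in CRY1 mRNA while total CRY1 protein ends up under the parental level.

I'll still do the westerns, with matched protein amounts and actin for normalization. What I'm looking for is the tagged band riding above the native one. I'll note both intensities and their sum, expecting the native band to fade. To begin with, even a barely visible tagged band keeps a clone in the running.

The deciding measurement will be DBP mRNA. I need it from several separate CRY1 clones and several vector-only clones, plated the same way, or I could mistake ordinary clonal variation for repression. I'll also look for PER1 and PER2 going down and BMAL1 going up.

If repression turns up only in clones with surplus protein, I can rank by abundance. If it holds up without a surplus, my three will be those that lower DBP most steadily across repeats.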